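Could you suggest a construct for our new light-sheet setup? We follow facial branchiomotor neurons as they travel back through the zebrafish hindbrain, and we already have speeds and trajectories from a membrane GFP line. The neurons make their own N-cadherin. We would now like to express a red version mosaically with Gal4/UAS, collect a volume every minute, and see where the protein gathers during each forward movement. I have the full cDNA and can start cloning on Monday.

Express an N-cadherin that lacks both EC2–EC4 and the cytoplasmic tail, with mCherry in the tail's place. It should pair sideways with the neurons' own cadherin and be carried along with it.

Gal4 will add plenty of protein to the native supply, and excess full-length cadherin can halt migration. Removing only adhesion leaves the architecture of a dominant negative, whose tail probably competes for catenins. Such neurons can look healthy and polarized while going nowhere.

Join the signal peptide, prodomain and EC1 directly to EC5. Continue through the transmembrane segment and the few charged residues after it, then fuse mCherry and omit the remaining tail. The extracellular deletion aims to prevent binding between cells while sparing weak pairing within one membrane.

Before collecting localization data, compare your reddest neurons with reporter-negative neighbors for departure, speed, direction and any chain formation. Express an ectodomain-deleted, tail-bearing cadherin in siblings to show that you can detect disruption. Confirm that the reporter colocalizes and co-immunoprecipitates with full-length N-cadherin carrying another tag. Your membrane GFP will help distinguish surface clusters from Golgi and vesicles.

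Then split each neuron into front, middle and rear thirds, and divide the signal in each by the cell's total. Keep resting and elongating frames apart, because averaging can conceal a shift. To see whether clusters slide along the surface, swap in a photoconvertible tag, convert a small patch and follow it through one whole step.

Cerebellar granule cells keep migrating with high levels of this design, but the evidence is thin and relies on heat-shock induction, so sustained Gal4 expression needs its own tolerance check. The pattern may also differ from the native one. Tag the endogenous gene if you need native quantities, and do not use this construct for rescue, tail-dependent regulation or cells without N-cadherin.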